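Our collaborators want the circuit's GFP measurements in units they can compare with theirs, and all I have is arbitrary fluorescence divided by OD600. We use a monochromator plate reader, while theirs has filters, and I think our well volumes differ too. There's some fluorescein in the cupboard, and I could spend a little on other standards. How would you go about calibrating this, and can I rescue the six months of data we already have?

I'd have both labs convert to fluorescein equivalents (MEFL) per particle using the iGEM protocol. Run twofold dilutions from 10 µM fluorescein in PBS at pH 7.4, and buy roughly 1 µm silica microspheres to calibrate OD, vortexing just before pipetting. If your fluorescein is of doubtful quality, buy a certified solution and share it.

Each lab should use its usual plates, volume and settings, and subtract blanks before dividing. Exchange a constitutive GFP strain too, because fluorescein and GFP spectra differ, leaving a scaling difference between readers.

Your old data are probably recoverable if you have raw readings and settings. Calibrate each combination of gain, wavelengths, bandwidth and volume you used, and check recurring controls for drift. Where settings are missing, report values relative to a control on the same plate.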